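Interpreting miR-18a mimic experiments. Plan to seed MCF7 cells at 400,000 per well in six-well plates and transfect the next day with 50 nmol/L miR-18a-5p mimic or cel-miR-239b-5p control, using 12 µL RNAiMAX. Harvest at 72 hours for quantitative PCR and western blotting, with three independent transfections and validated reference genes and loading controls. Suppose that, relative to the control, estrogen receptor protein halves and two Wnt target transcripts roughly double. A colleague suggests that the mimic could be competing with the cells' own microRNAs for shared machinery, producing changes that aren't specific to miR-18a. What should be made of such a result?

Let's count molecules. Assuming 2 mL per well, 50 nmol/L gives us 100 pmol, or roughly 100 million duplexes per cell. If only 0.1 to 1% reaches the cytosol, we have roughly 100,000 to a million copies against something like 100,000 Argonaute proteins. Competition is therefore plausible, and 72 hours allows time for it to affect loading. Mature mimics bypass Exportin-5 and Dicer cleavage, so Argonaute is the pool that matters.

However, our control delivers the same amount of loadable duplex with the same lipid, so shared competition largely cancels. To explain a twofold difference, miR-18a would have to displace endogenous microRNAs much more effectively than the control. Loading can differ, but nothing here suggests such a gap. Displacement also tends to raise target expression, whereas estrogen receptor falls, and ESR1 is an established direct miR-18a target. The Wnt transcripts move in the direction competition predicts, but they would still need that unequal loading.

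We should read this as a miR-18a effect: overexpression lowers estrogen receptor and raises two Wnt targets, consistent with increased Wnt signalling, possibly indirectly. Competition is an unlikely explanation. An inhibitor experiment would tell us whether endogenous miR-18a does the same, and a TCF reporter would confirm pathway activation.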